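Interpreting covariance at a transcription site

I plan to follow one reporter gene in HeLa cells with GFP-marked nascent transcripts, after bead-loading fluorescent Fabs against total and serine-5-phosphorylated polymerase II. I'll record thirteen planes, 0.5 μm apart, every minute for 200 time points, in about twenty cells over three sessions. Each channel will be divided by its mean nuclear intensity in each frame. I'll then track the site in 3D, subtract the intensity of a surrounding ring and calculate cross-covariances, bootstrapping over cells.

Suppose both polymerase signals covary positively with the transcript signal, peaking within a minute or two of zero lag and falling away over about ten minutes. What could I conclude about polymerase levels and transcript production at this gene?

The natural interpretation is that polymerase occupancy, serine-5 phosphorylation and nascent RNA rise and fall together at this gene, as expected for transcriptional bursts, with fluctuations persisting for several minutes.

Cell-wide brightness changes from bleaching or illumination drift could also correlate all three channels. However, dividing each channel by its nuclear mean in every frame cancels shared changes in scale, and subtracting the ring removes local background offsets. Tracking through a 6 μm stack also limits shared dimming from focus drift. An artefact would have to affect the spot differently from both the nucleus and its immediate surroundings, which a cell-wide change would not do to any important degree.

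The biological reading therefore stands. Provided the bootstrap intervals exclude zero, you can conclude that periods with more total and serine-5-phosphorylated polymerase at the site are periods with more nascent transcript, coupled to within a minute or two. The ten-minute decay describes how long these joint fluctuations persist, rather than the residence time of an individual polymerase.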